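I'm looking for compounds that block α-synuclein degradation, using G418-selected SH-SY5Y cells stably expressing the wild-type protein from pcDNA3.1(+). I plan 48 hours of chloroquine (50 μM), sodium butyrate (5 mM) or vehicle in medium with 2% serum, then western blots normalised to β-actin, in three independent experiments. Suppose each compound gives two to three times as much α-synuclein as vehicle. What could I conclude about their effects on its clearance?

Your band reflects synthesis minus losses, and synthesis here starts at the CMV promoter of pcDNA3.1(+). Butyrate inhibits histone deacetylases, and millimolar doses commonly boost integrated CMV transgenes severalfold, especially partly silenced ones in stable lines. That could easily supply your entire increase with clearance unchanged, and β-actin normalisation would not correct it. Chloroquine has no comparable expected effect on this promoter, and it directly impairs lysosomal degradation.

Once made, α-synuclein can also be secreted, become insoluble and stay in the pellet, or leave with detached cells. Chloroquine can promote secretion and may be toxic over 48 hours in low serum. These losses would mostly shrink its apparent effect, so they are unlikely to explain a doubling.

You could conclude that both compounds raise α-synuclein abundance, but not that both block clearance. Chloroquine probably does slow degradation, whereas butyrate most likely increases transgene transcription. Measure transgene mRNA with DNase-treated samples, ideally alongside a CMV-GFP line, then measure protein decay by pulse-chase, including the medium and insoluble fraction. Count a compound as a degradation blocker only if labelled protein disappears more slowly.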